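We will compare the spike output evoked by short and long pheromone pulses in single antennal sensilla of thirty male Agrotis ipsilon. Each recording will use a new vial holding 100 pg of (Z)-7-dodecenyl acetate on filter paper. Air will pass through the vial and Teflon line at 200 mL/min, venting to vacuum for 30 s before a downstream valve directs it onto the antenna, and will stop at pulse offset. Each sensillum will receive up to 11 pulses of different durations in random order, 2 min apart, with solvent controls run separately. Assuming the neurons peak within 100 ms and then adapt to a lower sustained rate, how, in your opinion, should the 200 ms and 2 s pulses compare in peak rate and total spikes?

The load is small and is flushed before every pulse, so could the source weaken during a recording? Eleven 30 s flushes amount to under six minutes of flow, or a little over a litre of air. This acetate has low volatility and is retained by filter paper, so release should remove a fraction of the load at a time. More decisively, each recording starts with a fresh vial and the durations are randomized. Any decline would fall on both pulse lengths alike across thirty moths, adding scatter without changing the comparison.

Both pulses outlast the 100 ms needed to reach peak firing, and until 200 ms the neuron receives the same stimulus. The longer pulse then adds 1.8 s of firing at the lower, adapted rate, while the initial burst contributes to both counts.

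The two pulses should therefore give about the same peak rate. The 2 s pulse should evoke clearly more spikes in total, probably several times as many, but fewer than ten times as many.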